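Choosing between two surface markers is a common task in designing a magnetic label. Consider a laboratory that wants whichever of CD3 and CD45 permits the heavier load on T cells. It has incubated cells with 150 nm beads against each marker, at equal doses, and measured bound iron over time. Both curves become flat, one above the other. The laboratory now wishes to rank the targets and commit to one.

Curves like these arise as beads collide with cells and attach, and they flatten when either room on the cell or the supply of effective beads is exhausted. Beads probably differ in the number and orientation of their antibodies, so the effective supply may be a small part of the total. Loading can then halt at a third to a half of capacity although some 95% of beads remain in the liquid. An excellent exponential fit does not reveal this. The higher curve might merely belong to the preparation with more good binders.

The targets should therefore be ranked only after each has been loaded repeatedly with fresh beads. For each product, prepare five samples of a million cells in 100 µL of cold PBS containing BSA. Add 150,000 beads per cell, using that product's own count per microgram. Incubate at 4°C for 30 minutes, with gentle mixing at 10-minute intervals. Pellet the cells for 10 minutes at 300 × g, throw away the used suspension, and resuspend them with a new dose. The first sample receives one round, the second two, and so on. Wash each finished sample twice, then determine its iron against standards made from the same beads mixed with cells.

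Plot beads per cell against round number, together with antigen-negative cells handled identically, whose nonspecific load will creep upward. Capacity is the level at which specific loading no longer rises, commonly after about three rounds. Choose the target with the higher final level, and use the same repeated labelling in practice. If neither gains from fresh beads, the original ranking stands.

This behaviour is documented for few bead products, and its cause is inferred. To check for depletion, offer used supernatant to new cells and compare it with unused beads at equal concentration. A single incubation with the same overall dose and time shows whether the exchanges themselves are needed.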